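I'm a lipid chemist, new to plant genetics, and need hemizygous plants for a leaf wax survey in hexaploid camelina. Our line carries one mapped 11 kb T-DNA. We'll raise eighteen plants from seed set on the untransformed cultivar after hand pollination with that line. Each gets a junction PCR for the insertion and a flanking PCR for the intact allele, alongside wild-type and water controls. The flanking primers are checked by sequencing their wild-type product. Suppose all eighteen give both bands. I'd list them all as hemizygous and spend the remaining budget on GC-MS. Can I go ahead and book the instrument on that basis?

What could make two bands misleading in camelina? It has three very similar subgenomes. Flanking primers can amplify a related copy from one that lacks the insertion. A homozygous plant would then show an apparently intact allele and pass as hemizygous. Does that threaten these plants? Sequencing the wild-type product makes it less likely, but I get a firmer answer from the cross.

Where did each plant's chromosomes come from? The seed formed on the untransformed cultivar. The egg therefore carried no T-DNA. The pollen could supply one copy of the mapped insertion. So a plant with the junction band should be hemizygous, even if the flanking primers were imperfect. I see no ordinary route to a homozygote.

Could the mother have pollinated herself? Camelina does that readily. But those seedlings would lack the junction band, and all eighteen have it. Does it matter whether the pollen parent was homozygous? It only changes how many offspring inherit the insertion. Eighteen positives fit a homozygous father and clean crosses.

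Could contamination have produced the junction bands? I would expect widespread contamination to appear in the wild-type or water reactions too. With those controls behaving properly, that risk is small. Does the 11 kb length cause trouble? A routine flanking PCR won't span the insert, but the junction reaction already detects that allele. What about a hidden second insertion or a rearrangement? The line is described as carrying one mapped T-DNA, and nothing here suggests otherwise. Neither would put an insertion on the maternal chromosome anyway.

The pedigree and the PCR agree, and I am highly confident in the call. Yes, list all eighteen as hemizygous and book the GC-MS.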